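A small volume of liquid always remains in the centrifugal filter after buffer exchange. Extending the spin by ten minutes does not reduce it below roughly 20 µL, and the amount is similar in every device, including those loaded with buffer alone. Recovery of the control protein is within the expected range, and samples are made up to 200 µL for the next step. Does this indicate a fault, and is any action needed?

No, this is normal and needs no corrective action. Most centrifugal filters with vertical or angled membranes have a deliberate dead stop, a small pocket below the membrane that keeps the sample from spinning dry. A consistent 20 µL, even with buffer alone, and good control recovery show that yours are working properly.

That liquid contains your protein, so collect all of it with a fine tip, or by a reverse spin if the device allows, and skip the extra ten minutes. Since you are making up to 200 µL anyway, use 50 to 100 µL of that buffer to rinse the membrane, pool it with the sample, and then adjust to the final volume.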